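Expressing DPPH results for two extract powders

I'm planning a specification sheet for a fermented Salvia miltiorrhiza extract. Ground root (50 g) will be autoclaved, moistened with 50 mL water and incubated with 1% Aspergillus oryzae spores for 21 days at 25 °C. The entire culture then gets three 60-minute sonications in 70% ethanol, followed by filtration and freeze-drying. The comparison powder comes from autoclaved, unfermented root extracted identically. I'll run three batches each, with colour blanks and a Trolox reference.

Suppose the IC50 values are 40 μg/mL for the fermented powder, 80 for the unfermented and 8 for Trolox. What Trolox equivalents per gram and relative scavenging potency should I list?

I'm comparing masses that produce the same scavenging, so I divide the Trolox IC50 by each powder's IC50. That gives 8/40 and 8/80, or 0.20 and 0.10 g Trolox per gram, provided the DPPH concentration, solvent and reading time are shared.

Could the handling create that difference? Autoclaving and prolonged sonication can degrade salvianolic acid B, but both materials receive those treatments, and whatever survives is part of the powder being specified. Ethanol also extracts red tanshinones, which absorb near 517 nm, but the colour blanks cover that. Freeze-drying can leave unequal moisture, yet a few percent is trivial here, since one powder would need to be about half water to explain a twofold gap.

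Then I consider what else the mould does. It consumes sugars and contributes its own metabolites, and the whole culture is extracted. The powder could therefore become more potent because it contains less inactive material or because fungal products scavenge DPPH. Those effects could be substantial, and would matter if I claimed that fermentation doubled the antioxidants obtained from 50 g of root, which would require extraction yields. But my denominator is a gram of finished powder, and its activity counts whatever the origin.

I would list the fermented powder at 200 mg Trolox equivalents per gram, about 800 μmol/g, and the unfermented powder at 100 mg/g, about 400 μmol/g, using 250.3 g/mol for Trolox. The fermented powder has twice the DPPH scavenging potency of the unfermented, and they have one-fifth and one-tenth the potency of Trolox by mass, respectively. I would label the values as derived from DPPH IC50 ratios, per gram of dried extract.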